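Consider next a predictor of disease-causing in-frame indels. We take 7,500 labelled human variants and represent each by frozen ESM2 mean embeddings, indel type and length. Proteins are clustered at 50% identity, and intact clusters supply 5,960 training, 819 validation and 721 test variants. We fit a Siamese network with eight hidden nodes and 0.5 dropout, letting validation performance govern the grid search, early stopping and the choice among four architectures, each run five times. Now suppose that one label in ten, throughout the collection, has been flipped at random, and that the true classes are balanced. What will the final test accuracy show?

Each processing step can do something besides its intended job. Mean pooling compresses the sequence but also dilutes a short indel's signal, which may lower real performance without distorting its measurement. Clustering separates close relatives but leaves remote homologues across splits, so the score applies to proteins of comparable novelty.

Model selection also fits validation noise, raising the possibility of an overfitted winner. To inflate test accuracy, however, that fitting would have to reach the test set. Grid search, stopping and architecture choice all use validation data, while frozen embeddings, eight hidden nodes and dropout limit memorisation. Any remaining overfitting would lower the test score.

Flipping affects both the training labels and the answer key. Symmetric noise preserves the ideal decision boundary, although it makes learning somewhat harder. In testing, a model with true accuracy a is credited when correct on an intact label or wrong on a flipped one, giving 0.9a + 0.1(1 − a), or 0.1 + 0.8a.

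The test will therefore fairly estimate agreement with noisy labels, understating true accuracy for any better-than-chance model. A perfect predictor would score about 90%, one truly 90% accurate about 82%, and one 80% accurate about 74%. With 721 variants, the 95% margin is roughly three percentage points, somewhat wider with clustering.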